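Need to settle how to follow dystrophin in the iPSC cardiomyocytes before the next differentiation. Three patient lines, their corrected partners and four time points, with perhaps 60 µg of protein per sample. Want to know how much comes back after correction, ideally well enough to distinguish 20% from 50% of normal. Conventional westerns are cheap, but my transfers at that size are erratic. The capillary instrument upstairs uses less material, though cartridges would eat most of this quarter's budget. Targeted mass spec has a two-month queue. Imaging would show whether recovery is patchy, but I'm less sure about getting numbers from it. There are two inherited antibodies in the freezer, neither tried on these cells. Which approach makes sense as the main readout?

I'll make the capillary instrument the main readout, provided a pilot works. It avoids the erratic transfer, should separate 20% from 50%, and needs only about 1 µg per capillary.

1. First I'll check both antibodies' epitopes against the patient mutations and the corrected products, then test them cheaply by western or staining on healthy and dystrophin-null cardiomyocytes. C-terminal antibodies also see Dp71, which can mislead in images. If both fail, I'll buy one validated for capillary use.
2. I'll pilot one 66 to 440 kDa cartridge, titrating antibody and lysate (roughly 0.05 to 0.5 mg/mL) to find the linear range.
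3. Defining normal needs a healthy line differentiated alongside, at matched ages. Mixing its lysate into null lysate gives me 0, 10, 25, 50 and 100% standards for each run.
4. I'll normalize to a cardiomyocyte marker such as α-actinin, since purity will vary.
5. To contain costs, I'll freeze aliquots from every time point and run the last one first, aiming for three differentiations.

If cartridges prove unaffordable, I'll use 15 µg per lane on 3 to 8% Tris-acetate gels with the same standards, transferring overnight in a cold tank at 30 V with 10% methanol and 0.01% SDS. A few stained coverslips will show patchiness, and mass spec can wait unless no antibody works.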